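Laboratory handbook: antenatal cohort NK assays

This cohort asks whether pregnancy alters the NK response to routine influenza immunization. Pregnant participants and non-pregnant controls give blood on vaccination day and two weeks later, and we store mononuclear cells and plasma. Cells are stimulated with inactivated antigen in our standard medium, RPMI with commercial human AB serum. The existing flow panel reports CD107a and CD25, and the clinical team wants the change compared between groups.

The AB serum comes from adults who have met influenza. Its IgG supports both markers at baseline, so both groups may appear unaffected by immunization. Add IFN-γ as the primary cellular endpoint and test antibody effects separately. CD25 cannot substitute, because it requires IgG and type I interferon but shows no detectable IL-2 requirement.

1. Divide one batch-tested serum lot. Pass half through protein G Sepharose, sterile-filter, and verify about 95–98% removal by influenza ELISA. Media with 10% of either half distinguish constant-antibody from largely antibody-independent responses.
2. Thaw a participant's visits together to limit batch effects. Rest them 4–6 hours without cytokines. Protect the two-week appointment, since enhancement fades by week twelve.
3. Incubate 200,000 cells per well for 18 hours in both media, with and without antigen. Include anti-CD107a throughout to capture degranulation. Add monensin and brefeldin A at hour 15 to retain IFN-γ.
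4. Support weak pilot responses with 12.5 pg/ml IL-12 and 10 ng/ml IL-18, including cytokine-only controls.
5. Subtract matched control percentages. Week two minus baseline within a medium estimates cellular change, while intact minus depleted estimates IgG's share. Do not count on depletion revealing a CD107a or CD25 boost.
6. Stratify by cytomegalovirus serostatus and CD57. Seropositive donors gain little antigen-induced IFN-γ, so unequal groups could mimic a pregnancy effect. Include 5 ng/ml IL-12 plus 50 ng/ml IL-18, where their enhancement appears.
7. Isolate antibody effects by measuring CD107a on the same baseline cells with each visit's plasma and split antigen for six hours. Separate vaccine types, as increases follow injection but not nasal spray. Recheck at 18 hours or with whole inactivated virus, since unexplained decreases also occur.
8. Validate locally, because laboratories report mixed results and pregnancy may differ. Depletion should reduce CD107a and CD25 but spare IFN-γ, which anti-IL-2 should reduce against an isotype control.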